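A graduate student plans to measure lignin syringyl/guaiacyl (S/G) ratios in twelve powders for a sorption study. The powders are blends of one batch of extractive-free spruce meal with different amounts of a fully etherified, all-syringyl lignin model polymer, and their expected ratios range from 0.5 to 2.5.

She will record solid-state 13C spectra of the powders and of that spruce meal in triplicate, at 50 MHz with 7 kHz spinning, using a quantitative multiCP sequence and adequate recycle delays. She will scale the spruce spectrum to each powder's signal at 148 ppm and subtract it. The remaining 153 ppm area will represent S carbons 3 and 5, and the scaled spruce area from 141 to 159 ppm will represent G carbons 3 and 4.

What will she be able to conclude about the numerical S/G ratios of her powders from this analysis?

The subtraction rests on the signal at 148 ppm belonging to guaiacyl units. In a natural hardwood, that assumption is unsafe. Carbons 3 and 5 of etherified syringyl units resonate near 153 ppm, but they move to about 148 ppm when the phenol is free. Scaling a spruce spectrum to that signal counts some S as G and makes the ratio too low.

Now consider what is in these powders. The syringyl polymer is fully etherified, so the free phenolic units responsible for that error are absent. The tail of its 153 ppm peak may reach 148 ppm, most noticeably in the richest blend, but for ordinary linewidths this should be a modest effect. Its carbons 1 and 4 lie around 134 to 138 ppm, below the integration window.

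Could the reference have the wrong shape? That is a risk when spruce stands in for the guaiacyl lignin of another plant. Here it is the very batch used in the blends, and mixing powders should not change its chemistry. Spruce has essentially no S and only a little p-hydroxyphenyl lignin, and interfering extractives have been removed.

Next, ask whether area measures the number of carbons. With ordinary cross-polarization, carbons without attached hydrogens gain signal slowly, yet lengthening the contact eventually loses signal through relaxation. Wood and polymer could reach their maxima at different times. Quantitative multiCP avoids this by restoring proton magnetization between repeated contacts, so both approach a plateau, and her recycle delays allow both to recover. Spinning at 7 kHz with a carbon frequency of 50 MHz puts sidebands 140 ppm from their parent peaks. No important ones should enter her window, and the small losses from these similar aromatic carbons should largely cancel.

Finally, each area represents two carbons per ring, so dividing the residual S area by the scaled G area gives the molar ratio directly.

She can go ahead as planned and, with good confidence, report the results as quantitative estimates of the molar S/G ratios across her range of 0.5 to 2.5, with precision given by the triplicates.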